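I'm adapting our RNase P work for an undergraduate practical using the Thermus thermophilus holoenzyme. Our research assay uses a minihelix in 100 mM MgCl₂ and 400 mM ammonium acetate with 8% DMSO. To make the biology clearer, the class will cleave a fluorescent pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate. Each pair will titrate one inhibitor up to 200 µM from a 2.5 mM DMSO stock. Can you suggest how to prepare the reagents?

Plan on replacing that stock with a much stronger one, or with one made in PEG 200. Your recipe gives 100 × 0.2 mM / 2.5 mM = 8% DMSO, which could leave the class watching nearly flat traces even without inhibitor. Success with the minihelix is a poor guide: RNase P may accept 30% DMSO there and no more than about 2% with the mimic at lower magnesium and salt.

Those figures may not apply exactly to Thermus. Before making aliquots, use the class substrate, buffer and temperature to record initial rates at 0, 0.5, 1, 2, 5, 8 and 10% DMSO. Choose a level that preserves essentially all the solvent-free activity.

A 20 mM stock would bring you down to 1%, though even that inhibits some assays. If it does, or the compound won't dissolve, take fresh solid into PEG 200. Up to 10% final is reasonable to try, with its own titration and a solubility check.

Then set reading times within the linear phase and recheck the dose range, as potency may move. Give every pair both vehicle and solvent-free controls.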